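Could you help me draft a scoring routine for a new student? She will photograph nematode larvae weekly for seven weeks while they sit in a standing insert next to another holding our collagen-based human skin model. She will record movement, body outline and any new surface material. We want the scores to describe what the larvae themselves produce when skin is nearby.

Teach her to check where surface material comes from before scoring it as larval. In this arrangement, even healthy-looking larvae can acquire a covering of incoming cells and matrix. Findings vary among laboratories, so have her test yours. She should use skin whose cells carry a stable, unique label, with comparison larvae beside cell-free gel in separate wells. After seven weeks of identical handling, she should image both groups. Labelled cells on larvae beside skin reveal failed separation. Meanwhile, have her record any coating without crediting it to the larva.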